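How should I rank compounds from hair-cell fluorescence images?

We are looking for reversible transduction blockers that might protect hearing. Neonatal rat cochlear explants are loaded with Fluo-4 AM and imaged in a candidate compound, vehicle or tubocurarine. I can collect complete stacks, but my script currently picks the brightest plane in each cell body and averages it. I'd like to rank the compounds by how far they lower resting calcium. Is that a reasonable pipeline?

Best answer: Change the plane selection first, and take your signal from the basal half of the cell. The brightest plane will often lie beneath the cuticular plate, where mitochondria and endocytic vesicles seem to accumulate dye. Those spots keep glowing when the channels close, even if you load for just 15 minutes at room temperature.

The measured ratio is f + (1 − f)r, where f is the trapped share of control fluorescence and r is the cytosolic treated/control ratio. As f approaches one, even an excellent blocker looks inactive.

Here is how I would rebuild the pipeline.

1. Image the full depth of the cells and reslice along their long axes. Check soma and bundle exposures individually, since a good bundle setting can saturate the body.
2. Draw bundle-to-base intensity profiles for several vehicle and tubocurarine cells, and find where the spots end.
3. Start each box halfway down the body and stop just short of the basal edge. If spots extend lower, start lower, with an identical rule for every compound. Give bundles their own regions.
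4. Drop intensely bright, extruding cells and any with splayed bundles. Don't filter on dimness, which could remove your hits.
5. Take integrated density if boxes match in size, or mean intensity if they don't. Divide by the matched vehicle mean and rank those ratios.

The base can respond despite its distance from the bundle, probably because transduction block hyperpolarizes the cell and closes voltage-gated calcium channels there. A compound acting directly on those channels could also dim it, so compare the bundle scores. If only bundles dim, recheck your boxes for spots.

In chick cochlea, broken tip links or channel block remove around half the basal fluorescence. Use your tubocurarine wells to see what holds in rat and in your bath calcium. These ratios are uncalibrated, and trapping is inferred rather than proven, so repeat the profiles if you change dye or loading.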